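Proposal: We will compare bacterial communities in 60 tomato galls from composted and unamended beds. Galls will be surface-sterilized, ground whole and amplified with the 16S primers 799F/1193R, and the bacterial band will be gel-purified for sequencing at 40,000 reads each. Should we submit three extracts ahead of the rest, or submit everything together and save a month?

Review: Grinding whole galls makes the DNA of interest a tiny part of the extract, and the remainder carries related genes. Whenever a rare target competes with a plentiful relative, even a small lapse in selectivity can hand most of the signal to the relative.

Here the competitors are chloroplast and mitochondrial rRNA genes. Your V5–V7 primers disfavour the former, and the gel removes the longer product of the latter. Laboratories get mixed results from this, for untested reasons: it can nearly eliminate host reads in poplar and olive, yet leave over 90% in tomato galls. At 1% bacterial reads, you would have 400 per gall and could miss a real effect of compost.

Please send the three extracts first, and classify their reads. A clean band proves little, since chloroplast and bacterial products run together. If host reads are few, proceed. If they dominate, design blocking oligos that match the offending organelles exactly and bacteria poorly, each with a 3′ C3 spacer to prevent extension. Add them to the first PCR, starting at five to ten times the primer concentration. Blocking both organelles can raise the bacterial share about twentyfold in galls, but confirm your own gain by sequencing those extracts with and without blockers, beside a blank, before committing all 60.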